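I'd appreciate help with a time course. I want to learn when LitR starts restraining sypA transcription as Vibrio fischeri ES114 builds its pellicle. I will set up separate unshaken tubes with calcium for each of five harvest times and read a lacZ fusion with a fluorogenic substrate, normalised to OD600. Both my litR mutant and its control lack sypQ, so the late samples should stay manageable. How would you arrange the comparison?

Add wild type and the litR single mutant at every harvest. Under these growth conditions, loss of litR gives around twice the reporter activity in a sypQ deletion background and hardly any increase in an intact one. Changing the substrate or adding time points does not make your pair a valid stand-in for normal cells.

1. Start all four strains together, repeat with independent cultures, and set aside spare tubes.
2. At each time, sample film and clumps as well as liquid. Even the sypQ mutants can grow a film.
3. Plot mutant divided by control over time, with one curve per background.
4. Where the curves separate, show both without choosing. The difference could be biological or could come from assaying sticky material, and that question remains open.
5. Try harvesting the spare tubes completely, including their walls. Disrupt mechanically, confirm lysis, and normalise to total protein.

Where this brings the curves together, use the whole-tube values. Where they stay separate despite verified recovery, lysis and normalisation, judge the onset of any repression from the intact curve.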